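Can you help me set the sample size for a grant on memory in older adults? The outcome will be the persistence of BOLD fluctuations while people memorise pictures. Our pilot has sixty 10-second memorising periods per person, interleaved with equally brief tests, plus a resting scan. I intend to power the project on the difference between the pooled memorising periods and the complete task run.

That calculation could leave you underpowered by counting a processing effect as memory. Concatenating short periods usually raises the Hurst exponent above the complete run's, nearly to that of similarly chopped rest.

Build equally long series from memorising periods, test periods and shuffled ten-second resting pieces. Run detrended fluctuation analysis with quadratic detrending, fitting the same straight range of small scales throughout. Base your sample size on paired differences among these series in prespecified regions, since global averaging hides effects. The rise is not universal, so check its size in your pilot.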